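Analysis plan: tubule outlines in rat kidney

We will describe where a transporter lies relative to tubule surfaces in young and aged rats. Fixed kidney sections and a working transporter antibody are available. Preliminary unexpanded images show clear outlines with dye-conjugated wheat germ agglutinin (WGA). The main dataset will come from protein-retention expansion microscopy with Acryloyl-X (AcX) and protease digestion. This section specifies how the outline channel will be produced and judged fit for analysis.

Outlines will come from an indirect label. Lysine-poor WGA offers AcX few attachment sites, so our preliminary images and antibody retention figures cannot establish its brightness in gels.

Mildly permeabilized sections will receive biotinylated WGA (10 µg/mL) and then acrylamide-modified streptavidin (15 µg/mL), each overnight and followed by washing. The streptavidin will polymerize into the gel, recording where the lectin bound. After AcX treatment, gelation, digestion and protease washout, we will apply a biotin-coupled fluorophore (1 µM, overnight), wash and expand. Buffers will contain no free biotin. All amounts are provisional.

Experience differs among laboratories, and success in mouse brain may not extend to kidney, so a pilot will decide acceptance. It will include a no-WGA control, since kidney is rich in endogenous biotin, and a direct-conjugate section. For the latter, retention will be calculated as integrated, background-subtracted signal after expansion divided by that before, using the same anatomical volume and settings. We will also plot signal against depth and cut thinner sections if their centers are dim.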